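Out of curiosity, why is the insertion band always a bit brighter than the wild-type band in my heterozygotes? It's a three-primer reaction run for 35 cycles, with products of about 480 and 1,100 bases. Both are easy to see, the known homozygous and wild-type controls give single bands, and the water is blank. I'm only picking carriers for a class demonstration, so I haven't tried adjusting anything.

Assuming the insertion product is the 480-base one, it is brighter mainly because shorter products amplify more efficiently. They are more reliably completed in each cycle, and the two products compete for polymerase and their shared primer, so a small advantage builds up. At equal copy numbers, the 1,100-base band would actually be brighter because it binds more dye.

If the insertion product is the longer one, the likely explanation is that the insertion primer anneals more efficiently than the primer specific to the wild-type allele.

Either way, this is normal for a three-primer reaction, and brightness after 35 cycles is not a reliable guide to copy number. With both bands clear and your controls behaving, keep the reaction as it is and score your carriers by which bands are present.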